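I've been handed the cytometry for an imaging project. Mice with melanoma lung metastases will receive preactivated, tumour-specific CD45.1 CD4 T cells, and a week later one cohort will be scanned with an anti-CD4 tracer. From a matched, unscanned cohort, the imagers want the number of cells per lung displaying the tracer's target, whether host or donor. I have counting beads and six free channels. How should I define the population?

The natural choice is CD4, which makes one marker a condition of being counted. That misleads whenever some of the things sought lack the marker, because they all vanish together.

These lungs may well contain many CD4-negative donors, with more granzyme, stronger killing and less cytokine co-production than the rest. If I were describing the transferred population, omitting them would understate numbers and cytotoxicity and overstate polyfunctionality. I'd have to begin with CD45.1 and split by CD4 later.

But the imagers want cells displaying CD4. A donor without it offers the tracer no target and doesn't belong in their number, however well it kills. I'll surface-stain, gate live CD4-positive singlets and convert to cells per lung with the beads, as usual.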